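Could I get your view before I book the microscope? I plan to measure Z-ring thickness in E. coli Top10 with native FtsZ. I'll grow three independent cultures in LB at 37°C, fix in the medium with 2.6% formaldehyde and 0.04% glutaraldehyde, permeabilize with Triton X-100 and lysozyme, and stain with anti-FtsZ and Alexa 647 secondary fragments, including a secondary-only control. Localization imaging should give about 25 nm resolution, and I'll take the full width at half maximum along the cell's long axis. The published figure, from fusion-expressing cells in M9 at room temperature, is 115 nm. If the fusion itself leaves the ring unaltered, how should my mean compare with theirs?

I first ask what the published figure relies on: a label sitting directly on FtsZ, and a ring much wider than the imaging blur. With antibodies, my dye sits roughly 10–20 nm from its target. But those offsets point in varied directions, so they add approximately in quadrature. An extra 30–40 nm of blur takes 115 nm to roughly 119–122 nm, and the 25 nm resolution contributes little, especially as the published value includes its own blur. I would need about 75 nm of extra blur to widen the ring by a fifth.

Next I wonder whether the number belongs only to slowly growing cells. LB at 37°C gives larger cells with more FtsZ, but axial thickness mainly reflects how filaments cluster at midcell, and needn't scale with cell size. A modest shift is possible, though I see no reason for a large one. Aldehyde fixation before lysozyme treatment should hold that arrangement, and FtsZ is abundant enough to define a profile even with incomplete labelling.

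I would book the microscope expecting a mean close to theirs, roughly 100–130 nm. A difference of ten nanometres or so would not indicate a different ring structure.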